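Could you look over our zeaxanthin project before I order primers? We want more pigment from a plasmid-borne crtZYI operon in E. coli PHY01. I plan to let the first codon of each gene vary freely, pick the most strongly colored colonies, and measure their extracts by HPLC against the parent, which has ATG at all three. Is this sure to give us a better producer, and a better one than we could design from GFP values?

It works for this operon in this host, where a gain on the order of tenfold is attainable. That doesn't guarantee that your screen will catch such a clone, and an advantage over table-based designs or smaller pools is unproven.

Your plan is sound because it needs no borrowed numbers. Start strengths relative to ATG change among GFP, RFP and lacZ plasmids in E. coli, and a codon that is silent in one can overtake GTG in another with the upstream DNA unchanged. GFP values may therefore misdescribe your three genes. Here is how I would proceed.

1. Design primers with NNN in place of the start codon of crtZ, crtY and crtI. Keep the other parts constant, and keep the variable bases out of the assembly overhangs.

2. Join the fragments by Golden Gate and transform PHY01. There are 64 × 64 × 64 = 262,144 combinations, so an ordinary plate screen will sample only part of the pool.

3. Plate the all-ATG parent alongside the library, and pick deeply colored colonies of the same age. This cheap prescreen lets you spend HPLC time on promising clones.

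4. Restreak the picks, grow replicate cultures beside the parent, and quantify zeaxanthin. Rank by HPLC, because other carotenoids also color a colony.

5. Sequence the best producers, and keep them however odd their starts look. A winner can lack ATG, GTG and TTG at all three positions.

6. Measure the proteins before describing any gene as turned down. With all three starts changed, TCA or ACG at crtZ can accompany severalfold more CrtZ, while CrtI drops and mRNA holds steady. That doesn't show that either codon initiates better than ATG. The TTG at crtZ's second codon is one possible contributor.

Order the primers, and take forward the clone with the highest reproducible zeaxanthin yield.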